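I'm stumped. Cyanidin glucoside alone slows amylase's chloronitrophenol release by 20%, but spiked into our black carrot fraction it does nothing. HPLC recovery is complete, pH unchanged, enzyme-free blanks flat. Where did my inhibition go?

It may still be there, hidden by the readout. Black carrot fractions, even purified ones, can inflate apparent chloronitrophenol release at 405 nm enough to cancel a 20% drop. They may enhance the product's absorbance, which enzyme-free blanks would miss because they contain no product. The cause is unproven and not every fraction may do it, so check yours.

First, run buffer, glucoside, fraction and fraction plus glucoside on one plate, with six replicates and matched solvent and timing. Calculate the spike's effect against the fraction alone, then consider these causes in order:

1. The fraction inflates the signal. Suspect this if the spike inhibits relative to the fraction alone but not to buffer. Compare chloronitrophenol standard curves with and without fraction at matched pH. If the slopes differ, convert each rate with its matching slope, treating the correction as provisional.
2. The fraction binds the spike. Black carrot phenolics can stack with anthocyanins, and any residual pectin can bind them. These complexes come apart during HPLC, so complete recovery doesn't tell you what the enzyme sees. Hold the glucoside constant and dilute the fraction 3, 10 and 30 fold, each with its own unspiked control. If the spike stays masked where the fraction alone has no effect, binding is likely. C18 cleanup removes most pectin and salts, and an ethyl acetate wash removes many colourless phenolics. Respike after each step to see which restores inhibition.
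3. Inhibition has already plateaued. If the fraction inhibits by itself, its own anthocyanins may have saturated the same weak effect. Run a dose curve of the pure compound, and spike into a fraction dose well below the plateau.
4. The fraction activates or stabilises the enzyme. Chloride, calcium or protein can offset a 20% loss, in which case the fraction alone will run faster than buffer, though an inflated signal looks the same. Give every well about 50 mM NaCl and 0.1 mM calcium.
5. The original 20% is an artefact. Solvent or acid in the standard can lower the signal, and aggregates can inhibit nonspecifically. Retest fresh stock against its exact vehicle, with and without 0.01% Triton X-100. Losing inhibition with detergent suggests aggregation.

Keep the time in assay buffer identical throughout, because cyanidin glucoside changes form and degrades near neutral pH. Also keep total absorbance at 405 nm within your reader's linear range, which flat blanks don't guarantee.

Before concluding that inhibition is lost, repeat the four conditions by single-injection calorimetry with the same substrate and doses. If inhibition appears only there, trust the calorimetry. Without a calorimeter, use starch and measure maltose by HPLC. Masking there too would support a real matrix effect, meaning anthocyanin content alone won't predict your fraction's activity.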